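Reagents that need the same limited sites can suppress one another. When DNA breaks are marked by enzymatic addition of fluorescent nucleotides, too much natural nucleotide lowers the count. The enzyme probably prefers it, building some tails with no dye.

In a test strip using one antibody for both detection and capture, a generous dose of detector can dim the result. It probably fills the target's binding sites before capture is possible. Both methods seem to lose signal to one of their own ingredients.

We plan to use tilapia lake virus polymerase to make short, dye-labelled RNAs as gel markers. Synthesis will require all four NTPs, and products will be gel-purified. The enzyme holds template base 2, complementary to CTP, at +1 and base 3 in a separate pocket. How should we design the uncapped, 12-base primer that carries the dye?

Our label also shares a site with an unlabelled ingredient, and will be excluded if it competes poorly. CTP takes the role of the natural nucleotide or detector. A primer pairing beyond +1 gives weak product with ATP and UTP but none detectable with CTP, probably because CTP displaces it. We would get no markers, and no detectable unprimed RNA to hint at why.

The other methods are repaired by adjusting doses. Here the known remedy is placement, which takes priority over duplex stability.

1. Match only template bases 1 and 2, so that the primer ends opposite +1.
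2. Test with ATP and UTP if the template allows, then add CTP, then use all four.
3. Expect a length of 12 plus the last template position copied, minus 2.
4. Scale up only once the complete mix gives product.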